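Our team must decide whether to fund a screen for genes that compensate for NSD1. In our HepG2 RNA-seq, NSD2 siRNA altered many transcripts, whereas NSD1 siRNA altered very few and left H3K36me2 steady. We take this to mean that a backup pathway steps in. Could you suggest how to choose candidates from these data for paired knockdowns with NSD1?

Your quiet result probably means there was almost nothing to knock down. HepG2 expresses NSD1 mRNA at around 1% of TBP or below, so those few changes are likely off-target effects or chance.

Before funding anything, compare NSD1 with TBP in your control libraries. Follow with RT-qPCR and a western on your cells and an expressing line, regardless of published HepG2 phenotypes. Proceed if a correctly sized band disappears upon knockdown. Otherwise, repeat the experiment in cells with confirmed NSD1 and choose candidates there, because each pair here would effectively be a single knockdown.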